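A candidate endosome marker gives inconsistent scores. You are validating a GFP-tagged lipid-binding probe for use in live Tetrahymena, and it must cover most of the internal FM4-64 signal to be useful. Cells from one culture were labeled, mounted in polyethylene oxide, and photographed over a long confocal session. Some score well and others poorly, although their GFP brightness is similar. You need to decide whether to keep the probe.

The usual response is to average more healthy-looking cells, but staying longer on one slide can deepen the error. Mounted Tetrahymena increasingly develop what appear to be multivesicular phagosomes, particularly in polyethylene oxide, and these take up FM4-64. If they hold half the measured dye and lack the probe, expect the dye's overlap score to halve. That estimate comes from arithmetic, as the bias has not been measured.

Repeat the validation on screened cells. Use a trial mount to learn the appearance of these phagosome-sized bodies with vesicles inside, distinguishing them from normal food vacuoles and endosomes clustered at the posterior. Settle on a rejection rule, and retire subsequent slides before such cells become common.

Turn off the green display and examine each cell from top to bottom in red. Record only those with few or no such bodies. Drop an affected cell entirely, since its other trafficking may also be disturbed.

Threshold the channels separately, then divide dye intensity inside both masks by dye intensity inside the dye mask. Check that this score stays level with slide age before judging the probe.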